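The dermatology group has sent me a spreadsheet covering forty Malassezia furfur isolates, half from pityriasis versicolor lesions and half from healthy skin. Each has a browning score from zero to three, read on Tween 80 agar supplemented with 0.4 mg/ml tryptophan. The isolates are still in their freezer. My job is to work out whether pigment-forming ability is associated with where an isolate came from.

I cannot treat those zeros as inability. With so little tryptophan, this agar can understate what some strains make, since carbon supply and inorganic sulfur matter alongside nitrogen. Any association might just reflect which strains pigment on that recipe.

Before fitting anything, I will request fresh scores on peptone-free mDixon at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, judged against each isolate's unsupplemented plate. Whatever remains pale gets ten days on sulfate-containing glucose, salts and lipid agar. I will code isolates that brown only there as medium-dependent producers.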